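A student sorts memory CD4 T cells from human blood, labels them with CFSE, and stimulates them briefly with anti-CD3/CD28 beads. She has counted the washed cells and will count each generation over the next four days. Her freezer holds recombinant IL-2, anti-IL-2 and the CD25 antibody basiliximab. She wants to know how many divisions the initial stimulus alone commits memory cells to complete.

**Most people would first add only the antibodies. Why does that fall short?**
Deprived cells can die before the division plateau is reliably measured.

**What should she add?**
She should combine 31.6 U/mL IL-2 with 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. In naïve cells, this supports survival without prolonging division, despite exceeding the antibodies' neutralizing capacity.

**Will memory cells behave likewise?**
That needs testing against antibodies-only wells. Survival should improve while mean division number agrees wherever both have enough cells. If division rises, she should reduce the IL-2.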